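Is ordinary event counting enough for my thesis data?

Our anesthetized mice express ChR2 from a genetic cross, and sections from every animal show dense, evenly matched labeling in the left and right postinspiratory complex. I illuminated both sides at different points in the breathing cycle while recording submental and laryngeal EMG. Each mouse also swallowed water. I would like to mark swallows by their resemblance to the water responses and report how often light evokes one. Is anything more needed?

Best answer: The usual approach is to count paired submental and laryngeal bursts that look like swallows, and its weakness is that poorly transfected animals can produce a convincing imitation. With sparse, uneven ChR2, both muscles may respond while the larynx peaks first, and the activity stays within the pulse and lengthens with it. Evidence for this is still limited, but in such animals it justifies a separate category and an analysis against cell counts.

Your labeling is dense and balanced in every mouse, and you lit both sides. The condition behind that concern is absent, so go ahead with standard scoring.

1. Rectify and smooth both EMG channels, using the same settings for all recordings. Set detection thresholds from each channel's baseline.
2. Take each animal's water swallows as its reference for the normal shape and sequence.
3. Choose one response window after light onset and apply it throughout, so that spontaneous swallows long after a pulse are not credited to the light.
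4. Label each trial as a swallow, laryngeal activation, or no response. A swallow follows the familiar sequence and runs to completion. Laryngeal activation is mostly on the laryngeal channel and follows the light. Review any unclear traces by eye.
5. Allow for smaller events. A true swallow evoked by light can be roughly a third briefer than one evoked by water, with around half the submental amplitude.
6. Divide swallows by pulses delivered for each mouse. Break this down by respiratory phase as well, because stimulation works best in inspiration and early postinspiration, and misses late in expiration are unremarkable.
7. Summarize across animals, treating the mouse as the experimental unit.

Include representative sections in the thesis to document the expression. You have no reason here to split the cohort by labeling or to model left-right asymmetry.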